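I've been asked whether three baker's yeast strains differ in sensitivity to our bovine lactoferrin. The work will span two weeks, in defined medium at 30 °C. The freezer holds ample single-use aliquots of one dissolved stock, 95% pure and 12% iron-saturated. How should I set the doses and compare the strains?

I'll be treating equal weights of a purified natural product as equal doses. That can fail when material comes from different sources, because manufacture changes things the label omits. Immunologists find that equal concentrations of the blood protein alpha-1-antitrypsin can have different anti-inflammatory effects, probably because purification alters one sulfur group. Lactoferrin products with similar room for iron can differ about 16-fold against yeasts, probably through their fragment content, so a strain given a weaker product would look resistant.

But that takes at least two preparations, and every well of mine draws on the same solution. Whatever fragments it holds, all three strains get them equally. I'll run ordinary twofold dilutions by mass, with the strains side by side on three days, and compare their minimum inhibitory concentrations for this stock.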